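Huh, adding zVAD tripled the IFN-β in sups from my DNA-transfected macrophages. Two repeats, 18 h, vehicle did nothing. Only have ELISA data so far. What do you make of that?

It's probably real, because caspases normally restrain the cGAS-STING response. I'd consider three explanations, likeliest first:

- Transfected DNA also activates AIM2 and caspase-1, which kills macrophages and dampens cGAS signalling. zVAD would leave more cells making interferon for longer. If so, VX-765 at about 20 µM should mimic it.
- Apoptotic caspases can cleave cGAS and IRF3, and they silence the response to mitochondrial DNA. Suspect this if you see cleaved caspase-3 and VX-765 does little.
- Blocking caspase-8 in stimulated macrophages can unleash RIPK1 and RIPK3, boosting interferon and causing necroptosis. Here zVAD would increase death, and Nec-1s at about 10 µM should blunt the effect.

For the third repeat, I'd compare vehicle, zVAD, VX-765 and zVAD plus Nec-1s, each with DNA or transfection reagent alone. That also tells you whether zVAD induces interferon without DNA. Collect at 4 and 18 hours for IFN-β, LDH release and interferon mRNA, and blot the early lysates for phospho-IRF3, gasdermin D and cleaved caspase-3.

Less LDH with similar early mRNA would favour better survival, whereas more early mRNA and phospho-IRF3 would suggest stronger signalling, although both can happen together. zVAD has off-target effects, so confirm the mechanism with an AIM2 or caspase knockout or knockdown before building on it.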